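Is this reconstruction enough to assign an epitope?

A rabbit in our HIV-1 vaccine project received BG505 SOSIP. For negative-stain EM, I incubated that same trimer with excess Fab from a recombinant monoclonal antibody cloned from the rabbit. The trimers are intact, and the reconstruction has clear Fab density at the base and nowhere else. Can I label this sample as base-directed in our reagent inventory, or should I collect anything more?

Best answer: Label it base-directed and move on. Adding a related trimer from another strain matters when you are listing the specificities in polyclonal serum, where minor antibodies can go unseen on the immunogen while dominant ones fill the map. Your Fab is monoclonal, so the tube holds one specificity and there is no minor population to uncover. You have located it on intact trimers, which is the usual basis for a low-resolution epitope assignment. Record the probe and the binding site against that clone's name.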